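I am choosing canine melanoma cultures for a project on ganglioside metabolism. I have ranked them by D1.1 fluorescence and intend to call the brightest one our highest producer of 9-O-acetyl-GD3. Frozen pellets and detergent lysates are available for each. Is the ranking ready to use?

Confirm it first by thin-layer immuno-overlay or mass spectrometry of lipids extracted without alkali. D1.1 recognizes sugars, so glycoproteins may supply an unknown share of your fluorescence.

Also blot the lysates with D1.1, since protein-bound 9-O-acetyl sialic acid can withstand SDS-PAGE and transfer. Human pre-B leukemia extracts yield many bands, among them one around 100 kDa, attributed to sialylated nucleolin, and another around 75 kDa. Dog melanoma may differ, so identify candidates by immunoprecipitation followed by D1.1 blotting. Choose your culture from the lipid measurements.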